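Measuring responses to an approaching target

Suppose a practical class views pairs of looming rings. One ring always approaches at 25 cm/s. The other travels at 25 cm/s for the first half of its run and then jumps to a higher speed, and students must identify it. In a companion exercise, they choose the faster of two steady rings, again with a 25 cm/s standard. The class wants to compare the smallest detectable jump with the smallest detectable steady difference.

Before comparing such thresholds, look at where the jump begins. One that straddles the standard evenly is twice the speed difference between intervals, and scoring all of it inflates the apparent threshold. Here the jump begins at the standard. A ring going from 25 to 30 cm/s both changes by 5 and finishes 5 faster than its partner, so there is nothing to correct. Fit accuracy against the entire jump in the first exercise and the steady difference in the second, read both at 75% correct, and compare them as they stand.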